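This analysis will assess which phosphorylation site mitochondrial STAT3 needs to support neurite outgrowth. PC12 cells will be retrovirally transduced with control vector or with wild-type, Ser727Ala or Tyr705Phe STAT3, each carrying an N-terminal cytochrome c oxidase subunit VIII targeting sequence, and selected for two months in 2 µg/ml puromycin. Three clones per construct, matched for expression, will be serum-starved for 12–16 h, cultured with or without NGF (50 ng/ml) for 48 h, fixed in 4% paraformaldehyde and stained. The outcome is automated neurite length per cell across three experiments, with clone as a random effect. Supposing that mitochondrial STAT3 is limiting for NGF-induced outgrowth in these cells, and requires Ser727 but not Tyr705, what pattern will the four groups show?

Imagine we reach the wrong conclusion despite matched expression and well-behaved vector controls. Working backwards, what could we have missed?

The first candidate is location. A whole-cell blot doesn't show whether all our STAT3 entered mitochondria, and escaped protein might act elsewhere. To mislead us, that pool would have to be large enough to alter outgrowth and reproduce or mask the site dependence. The COX VIII presequence is generally effective, and stable retroviral expression is less likely to overwhelm import than a strong transient transfection. Conventional nuclear STAT3 activity also needs Tyr705, so it would not readily explain enhancement by Tyr705Phe. Some leakage is plausible, but it is unlikely to dominate. Fractionation with protease protection would support the localisation.

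Next, endogenous STAT3 remains in every clone. Could it hide the differences? It would if it already supplied all the mitochondrial activity needed, but we are supposing that this pool is limiting. Extra functional protein should therefore help. Endogenous STAT3 mainly sets the baseline, meaning that an inactive mutant need not abolish outgrowth.

Finally, two months of selection could give us clones with different NGF responsiveness. PC12 clones do vary, but a false pattern would require that variation to line up with construct across three independent clones each. That is less likely than added scatter, which our clone-level analysis accounts for.

With NGF, we therefore expect wild type and Tyr705Phe to give similarly increased neurite length per cell, both above vector. Ser727Ala should give no enhancement and sit near vector, or below it if it competes with endogenous mitochondrial STAT3. That further drop is possible but is not required by our premise. Without NGF, all four groups should show little outgrowth, since being limiting for the NGF response does not make STAT3 sufficient to start differentiation.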